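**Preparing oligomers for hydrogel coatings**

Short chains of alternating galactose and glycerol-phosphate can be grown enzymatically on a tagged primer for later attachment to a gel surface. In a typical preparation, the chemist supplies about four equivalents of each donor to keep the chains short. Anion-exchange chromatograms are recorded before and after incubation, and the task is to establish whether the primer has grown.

Most workers look first for later peaks. However, galactose reduces retention while glycerol-phosphate increases it, so even five added repeats may scarcely shift the primer. Judge these products on a 25% polyacrylamide gel, after confirming that short standards separate from the primer. Image the tag if it fluoresces, then stain with Alcian blue and silver. Growth appears as a primer-dependent ladder or smear distinct from unreacted and single-donor controls. Reserve anion exchange for single transfers or longer polymers. Evidence covers one polymer family and column type, so check yours with standards.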